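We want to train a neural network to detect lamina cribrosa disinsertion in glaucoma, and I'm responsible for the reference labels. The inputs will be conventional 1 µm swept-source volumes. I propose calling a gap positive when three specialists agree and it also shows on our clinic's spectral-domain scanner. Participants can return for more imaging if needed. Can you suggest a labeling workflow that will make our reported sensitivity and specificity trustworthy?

Base the positive labels on polarization-independent imaging. Conventional swept-source OCT at 1 µm sometimes draws a dark band beside the lamina because its detection misses light in certain polarization states. The band can look convincing through multiple B-scans and en face. If your specialists label it positive, the network may learn it, and your test set will reward the mistake.

A second polarization-dependent instrument cannot settle the matter, since the band can appear on both. Whether spectral-domain systems are affected is unsettled, so don't treat yours as exempt.

1. Let the specialists outline candidates on the conventional volumes, rejecting noise and vessel shadows. Most candidates will hold up, so this work is worthwhile.
2. Bring those participants back for polarization-diversity OCT. Match the reference beam powers in the two orthogonal channels and collect 512 × 256 A-scans across 6 × 6 mm.
3. Use the complex signals to make two volumes. The one proportional to |E1 + E2|² behaves like conventional OCT, while the one proportional to |E1|² + |E2|² is free of the false band.
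4. Locate each outlined gap in the conventional-like volume first, so that a slice mismatch doesn't pass for a disappearance.
5. Examine the same coordinates in the polarization-independent volume, on B-scans and en face. Label a gap that persists without a vessel shadow as positive, meaning a probable structural defect. Label one that fills in as negative, and tag it as an artifact.
6. Where the test cannot be completed, store the scanner name with "Suspected laminar disinsertion; birefringence artifact not excluded."
7. Transfer the resolved labels to the original volumes and split the data by patient. Keep the tagged artifacts, so that you can report how the network handles them.

State how many cases remain suspected, leave them out of training and scoring, and calculate sensitivity and specificity against the resolved labels.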